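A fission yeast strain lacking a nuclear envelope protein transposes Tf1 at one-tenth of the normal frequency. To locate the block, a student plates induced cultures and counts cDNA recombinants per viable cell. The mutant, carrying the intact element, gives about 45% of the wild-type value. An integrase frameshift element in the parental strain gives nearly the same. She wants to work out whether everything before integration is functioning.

Most people would equate matching the frameshift with failing only at integration. But recombination comprises an integrase-independent part, F, plus a boost, P, that integrase protein supplies without catalysis. The frameshift measures F. A pure integration block keeps the protein, predicting B = F + P.

Measure B by averaging several stable, catalytically dead integrase mutants relative to wild type. Expect roughly 0.67, though few alleles support that figure. Her strain then gives 0.45/0.67 of the prediction, about a third short. She cannot call it integration-specific and should examine earlier steps and recombination itself.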